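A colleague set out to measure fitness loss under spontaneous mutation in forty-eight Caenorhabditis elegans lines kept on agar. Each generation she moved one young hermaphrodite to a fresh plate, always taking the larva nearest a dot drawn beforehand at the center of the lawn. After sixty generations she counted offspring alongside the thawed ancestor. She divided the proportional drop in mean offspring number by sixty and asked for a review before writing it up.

Always collecting from the center deserves a second look when the thing being transferred is part of a microbial colony. Such a colony holds many generations of cells, with different variants potentially favored in its starved interior and at its growing edge. Touching the same region at each passage then selects among them, and the remedy is to suspend and mix the whole colony before replating.

Here, however, each line passes through one animal in every generation. The dot chooses among siblings, and the chosen worm is the entire bottleneck. No colony of competing lineages has developed between transfers, so there is nothing to resuspend. Her transfer procedure can stand.

Her calculation is also the usual one. The proportional decline per generation is the ancestral mean minus the mean of the lines, divided by the ancestral mean and then by sixty. She should treat lines as the replicates, include uncertainty in the ancestral mean, and report any extinctions or use of backup plates. She can go ahead with the write-up.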